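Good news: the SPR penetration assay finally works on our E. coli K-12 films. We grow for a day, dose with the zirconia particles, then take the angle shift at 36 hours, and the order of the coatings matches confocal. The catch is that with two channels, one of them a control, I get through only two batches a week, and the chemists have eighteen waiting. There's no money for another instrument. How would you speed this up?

First, check reflectivity at the dip minimum in your saved scans. Particles scattering near the gold can raise it within hours, while film loosening holds the angle down. This may not hold for your system, but if the early rise above control matches your confocal ranking, shorten exposures accordingly.

For more throughput, grow and dose the films off the instrument.

1. Scan each chip in medium, then grow films in parallel in dishes or cheap flow cells.
2. Scan before dosing and again at 36 hours (or your validated earlier time), keeping chips wet and at the same temperature.
3. Run six coatings per batch in triplicate, with undosed controls and a known coating, staggering doses to match reading times.

Three overlapping batches should take about two weeks. Check beforehand that remounting error is well below the differences between coatings, and that your confocal ranking holds, since static films can differ.

If remounting is too noisy or chips too costly, screen by confocal in glass-bottomed plates and save SPR for the best four.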